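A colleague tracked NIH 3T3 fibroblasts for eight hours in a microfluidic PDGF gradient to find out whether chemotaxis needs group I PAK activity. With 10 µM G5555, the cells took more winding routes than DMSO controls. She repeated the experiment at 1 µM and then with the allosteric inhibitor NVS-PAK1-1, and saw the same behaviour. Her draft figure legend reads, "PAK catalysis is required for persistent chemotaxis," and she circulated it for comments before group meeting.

The legend goes beyond the data. Her controls address off-target effects, but inhibited PAK still binds Rac and its other partners. In fibroblasts it appears to accumulate as a scaffold and provoke PIP3 patches and actin waves, which may overwhelm an external cue. Both inhibitor classes and both doses could do this, as could a kinase-dead mutant. The mechanism is still a model and labs get differing results, so she should test it in her own cells.

1. Compare G5555 with DMSO at the assay's dose and timing. Measure phospho-AKT over total AKT and cell spreading, and score cortactin rings in at least 100 cells per replicate. A fall in phospho-AKT, which occurs in some cancer lines, would not exclude local patches.
2. Run the decisive comparison of DMSO, G5555, the PI3K inhibitor LY294002 and both drugs. Start LY294002 at 10 µM, add drugs an hour before filming, and run every treatment with and without the gradient.
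3. Calculate persistence as net displacement divided by path length, using tracks of equal duration. Each treatment's response is gradient persistence minus no-gradient persistence. Analyse speed and alignment separately.
4. Make sure that cells still respond in LY294002 alone, since otherwise rescue cannot be tested. Then compare the drop from DMSO to G5555 with the drop from LY294002 to the combination.
5. Repeat the first measurements in co-treated cells, and confirm continued PAK inhibition with an autophosphorylation blot. Adjust doses if either drug is falling short.

Full rescue would mean that the response can run without PAK catalysis while PI3K is inhibited. Partial rescue would implicate PI3K in part of the defect, bearing in mind LY294002's imperfect selectivity. A deficit that survives verified suppression would support her legend without proving it.

If time permits, she should also deplete PAK1 and PAK2, with and without G5555. An effect of inactive PAK should be absent after depletion alone, and depletion should blunt the drug's effect.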